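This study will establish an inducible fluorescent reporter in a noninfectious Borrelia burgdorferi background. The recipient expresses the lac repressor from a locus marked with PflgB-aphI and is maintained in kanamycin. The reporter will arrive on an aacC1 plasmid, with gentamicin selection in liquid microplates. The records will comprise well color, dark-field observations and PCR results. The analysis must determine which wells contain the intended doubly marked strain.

**Rationale.** Growth at the customary 40 µg/mL gentamicin will not count as evidence of transformation. PflgB-aphI can increase the minimum inhibitory concentration (MIC) roughly fourfold, to around 80 µg/mL, allowing the recipient itself to grow.

**Dose determination.** Before transformation, the recipient, an unmarked control and an aacC1 control will be tested in duplicate across twofold gentamicin dilutions. Wells will receive 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL. After at least four days at 34°C in 5% CO2, five dark-field views per well will be examined. Color will be read several days later. The MIC will be the lowest concentration remaining red without any motile spirochete.

**Selection.** We will use 200 µg/mL kanamycin and gentamicin at twice the recipient's MIC, never below 80 µg/mL, provided this is well under the aacC1 control's MIC.

**Acceptance.** Because that margin is unvalidated, a density-matched no-DNA control must remain negative throughout. Wells will then qualify if they show both growth and the reporter's PCR product.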